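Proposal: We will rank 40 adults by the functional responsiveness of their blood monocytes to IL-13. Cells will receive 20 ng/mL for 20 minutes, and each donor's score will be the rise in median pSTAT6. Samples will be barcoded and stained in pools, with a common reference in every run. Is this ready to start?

Review: Staining drift would be most readers' objection, but the pooling and reference deal with it. My concern is that the score is taken well before the function it claims to describe. Stalled and completed processes can look identical at a halfway point. In DNA-loading assays, the protein ring cohesin holds DNA through cold salt washes even when loading is unfinished, inflating the count.

Phosphorylated STAT6 is your halfway point, so weak responders could rank too high. In B cells, a truncated IL-13Rα1 that varies among donors preserves this signal while damping later responses. Whether it distorts monocyte rankings is only a suspicion.

Please pilot a later output first. Culture monocytes from donors spanning the pSTAT6 range for about 24 hours with and without IL-13, and subtract untreated from treated CD23 positivity among live cells. If strong phosphorylators repeatedly induce little CD23, rank the cohort on induction and make pSTAT6 secondary.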